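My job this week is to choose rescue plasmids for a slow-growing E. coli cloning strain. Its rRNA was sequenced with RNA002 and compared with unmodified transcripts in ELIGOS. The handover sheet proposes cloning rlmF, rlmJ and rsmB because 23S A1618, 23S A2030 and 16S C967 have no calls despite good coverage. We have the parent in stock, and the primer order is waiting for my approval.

Each construct assumes a real loss, so I first need to ask which calls a normal strain would give. A1618 is normally missed, as are C967, the other two m5C sites and m4Cm1402. Those blanks give me no reason to clone rlmF or rsmB. A2030 is normally detected, although it carries the same m6A as A1618. That makes rlmJ my provisional choice.

Labs have had mixed results with this pattern, so I will run our parent identically before ordering, looking about five nucleotides either side of each site. Anything uncalled in both strains stays undetermined.

If the parent shows A2030, I will compare error rates there. A rate like the unmodified transcript's supports loss, an intermediate rate suggests partial methylation, and a parental rate points to a threshold artefact that would not justify a plasmid.

If the reduction holds, I will sequence rlmJ and its promoter, confirm with the site-specific SELECT assay, and build that construct. Restored methylation and restored growth will need separate tests.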